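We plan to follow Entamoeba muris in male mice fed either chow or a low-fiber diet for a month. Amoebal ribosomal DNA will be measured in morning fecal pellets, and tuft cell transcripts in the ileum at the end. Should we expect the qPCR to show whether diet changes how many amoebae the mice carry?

It may not, because you are judging what stays in an organ by what it discharges. Organisms that linger along the lining may contribute little to that discharge, so their loss can go unseen. Your pellets could make a diet that depletes cecal amoebae look ineffective.

That is a suspicion for Entamoeba, borrowed from its neighbour Tritrichomonas. During co-infection, fecal Tritrichomonas copies can hold steady while cecal burden drops, and only the cecal value tracks ileal tuft transcripts. Ileal qPCR is too erratic to help, and cecal succinate can remain high despite a weaker response.

Run the amoebal assay on about 150 mg of cecal contents from each mouse, alongside its final pellets. If feces are adequate, both samples should show the same diet effect. Make that comparison before attributing any tuft cell change to metabolism or immune suppression.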